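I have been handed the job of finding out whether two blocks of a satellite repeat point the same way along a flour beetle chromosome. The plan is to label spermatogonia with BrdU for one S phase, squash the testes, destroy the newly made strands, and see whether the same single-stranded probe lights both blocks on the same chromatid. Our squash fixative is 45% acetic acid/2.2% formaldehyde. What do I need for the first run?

My orientation calls hold only if probes bind because the BrdU strand is gone, so the fixative needs attention first. In Drosophila testis squashes probed for the rDNA spacer, our 45% mixture gives signal with no BrdU incorporated. The basis is practical experience, not a measured comparison. Beetle satellites are untested, so I will treat the same false signal as possible here.

The working fly recipe is 13% acetic acid/4% formaldehyde for 4–5 minutes. Since I am moving it to another species, my first run needs three sets: unlabeled testes in the old fixative, unlabeled testes in the 13% mixture, and BrdU-labeled testes in the 13% mixture as a positive control. All get identical Hoechst, UV, exonuclease III and hybridization steps. Labeled slides alone could look convincing for the wrong reason.

I am looking for blank unlabeled slides and sister-specific labeled ones with the 13% recipe. The old fixative would be acceptable only by meeting that same standard. I will mix the 13% fixative now and, once it gives that pattern, use it for all the mapping.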